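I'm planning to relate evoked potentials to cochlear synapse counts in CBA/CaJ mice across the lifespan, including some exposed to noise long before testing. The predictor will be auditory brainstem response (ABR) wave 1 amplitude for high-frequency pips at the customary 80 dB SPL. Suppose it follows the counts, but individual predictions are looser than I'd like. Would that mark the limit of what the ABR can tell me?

No, I'd be judging the whole test by one stimulus level. With this mix of animals, at 16 and 32 kHz, the 60 dB amplitude is the better predictor of broad loss. It trims roughly half a synapse per inner hair cell from the error and leaves about two. That is close to what a good envelope following response achieves with 1000 Hz rectangular modulation.

So my sessions need 5 ms pips at 60 dB SPL, with 512 accepted trials in each average. I'll collect 70 and 80 dB too and rank the levels by cross-validated error against histology.

Better prediction wouldn't by itself let me say the quieter response is more specific to synapses. For that, it must stay ahead once age and ABR threshold enter as covariates. Losing its lead then would be inconclusive, because age adjustment takes away real variation in counts as well.

I'm adding the lower levels now, and I'll judge the ABR after seeing its performance at 60 dB.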